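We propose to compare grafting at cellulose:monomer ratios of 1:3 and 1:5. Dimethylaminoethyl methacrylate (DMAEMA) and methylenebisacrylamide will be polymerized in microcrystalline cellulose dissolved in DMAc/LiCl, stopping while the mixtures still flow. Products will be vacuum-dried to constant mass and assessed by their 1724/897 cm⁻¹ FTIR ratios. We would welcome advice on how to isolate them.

Moisture is the customary objection to cellulose spectra, but your drying answers it.

My concern is that the assay responds to more material than the question covers, which biases such estimates upward. Polyamine coatings on nanotubes, for instance, look too heavy when measured by burning them off, probably because the tubes partly burn too.

Your extra material will be crosslinked PDMAEMA microgel. Direct precipitation would bury it in cellulose, beyond the help of any extraction, and most of your reported grafting could then be unattached particles.

Please specify their removal ahead of any contact with water. They are about 30 µm in diameter, so dilute fivefold with DMAc/LiCl, centrifuge at 1,450 × g for ten minutes and filter the supernatant on a 10–16 µm frit. Precipitate the filtrate in excess water, soak for five days with water changes, and dry this fraction for FTIR.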